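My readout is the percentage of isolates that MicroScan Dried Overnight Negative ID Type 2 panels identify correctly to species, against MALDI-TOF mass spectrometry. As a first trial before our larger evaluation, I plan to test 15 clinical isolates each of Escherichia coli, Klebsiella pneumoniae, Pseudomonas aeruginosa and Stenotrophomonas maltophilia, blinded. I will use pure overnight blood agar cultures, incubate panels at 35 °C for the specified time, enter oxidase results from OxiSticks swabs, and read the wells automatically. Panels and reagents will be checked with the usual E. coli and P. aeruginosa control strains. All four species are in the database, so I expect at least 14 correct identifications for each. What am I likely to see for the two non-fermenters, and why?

A correct identification requires the organism's phenotype to pass intact from the plate, through the wells and the oxidase entry, into a profile that the database recognises. Inclusion in the database helps only if that profile matches the stored one.

Pure overnight cultures remove mixed or aged inocula as concerns, and blood agar avoids the acidification that can suppress oxidase reactions. In the wells, non-fermenters leave many sugar tests negative, so identification rests on relatively few characters. Both species grow at 35 °C, although slow or mucoid isolates may react weakly. One wrong character therefore matters more than it would for E. coli or K. pneumoniae.

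The oxidase result reaches the profile separately, through the swab. P. aeruginosa is strongly positive, as the identification scheme expects. S. maltophilia is conventionally treated as negative, but some isolates oxidise the reagent, and a sensitive swab carrying a heavy load can turn weak activity into visible purple. Once entered as positive, that colour counts as fully as a Pseudomonas reaction. The software may then favour an oxidase-positive non-fermenter or return a low-probability identification, even with every well read correctly.

The controls would not reveal this, because E. coli is cleanly negative and P. aeruginosa strongly positive. Blinding and automatic reading cannot correct the entry either. The margin is also small, since two failures miss the target. If, for illustration, one isolate in five were misdirected, the expected score would be 12 of 15, with only about a 17% chance of reaching 14.

P. aeruginosa is therefore likely to reach or approach 14 of 15, whereas S. maltophilia is at real risk of falling short, with positive oxidase entries diverting it to other non-fermenters. The size of that shortfall remains unmeasured. The trial should proceed with the swabs read strictly within their stated time, and any discordant, oxidase-positive S. maltophilia profile should be reinterpreted with oxidase entered as negative. Restored agreement with MALDI-TOF would locate the fault in the oxidase step.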